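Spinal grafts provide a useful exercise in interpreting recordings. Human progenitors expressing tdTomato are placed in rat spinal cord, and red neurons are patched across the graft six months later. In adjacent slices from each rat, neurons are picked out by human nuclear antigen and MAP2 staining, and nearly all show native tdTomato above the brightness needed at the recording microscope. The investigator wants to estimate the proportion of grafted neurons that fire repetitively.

Most people would divide the number of repetitively firing cells by the number of red neurons recorded, and here that is correct. The calculation misleads when a reporter is silenced during differentiation, hiding neurons that may be more mature than those still visible. In these rats, however, neurons identified by independent staining were nearly all bright enough to patch, so selecting by color excluded almost none. Calculate the proportion for each rat, and report the mean and its uncertainty across animals as the estimate for the grafted neurons.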